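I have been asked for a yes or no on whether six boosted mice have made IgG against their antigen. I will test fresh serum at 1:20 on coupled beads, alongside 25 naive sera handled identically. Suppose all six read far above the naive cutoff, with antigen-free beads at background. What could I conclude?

Untreated serum gives me pause, since substances that arrive with a target can stifle its detection. One DNA elution buffer reportedly spoils Nanopore library preparation in that fashion. In bead assays, complement can reduce signal two- to tenfold and turn weak responders negative. Laboratories disagree about this, so anyone interpreting negatives should check it against serum heated at 56°C for 30 minutes.

To mislead me, however, suppression would have to push a mouse below the cutoff, and all six would be above it. Any lost signal could only strengthen the answer, and nobody wants titres or rankings. I will run the sera as planned and, given that result, report that all six have made specific IgG.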